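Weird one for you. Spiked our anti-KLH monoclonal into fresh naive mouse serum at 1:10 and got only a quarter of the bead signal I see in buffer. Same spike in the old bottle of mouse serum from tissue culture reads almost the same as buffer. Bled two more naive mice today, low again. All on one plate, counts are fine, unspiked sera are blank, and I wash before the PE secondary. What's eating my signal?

Most likely it's complement. Your monoclonal clusters on the KLH beads and activates complement in fresh serum, which deposits C4 and C3 fragments that block the secondary from binding. They attach covalently, so washing doesn't remove them. The old bottle has probably been heat-inactivated or lost its activity in storage, as mouse complement is very labile.

This interference doesn't show up in every assay, so check it in yours. One plate should settle it. Use the same spike and serum dilution, in duplicate, with unspiked blanks:

1. Run untreated fresh serum, old serum and buffer as your references.
2. Add EDTA to fresh serum at 10 mM final, before it meets the beads, to block complement activation. Include a buffer spike with EDTA too.
3. Heat fresh serum at 56°C for 30 minutes, then cool it, spin it and add the spike, so the monoclonal itself isn't heated.
4. Dilute fresh serum to 1:50 and 1:200, keeping the monoclonal concentration constant, to see where the suppression fades.

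If both EDTA and heat restore the signal, that's strong evidence for complement. For direct confirmation, stain the beads with anti-mouse C3, which should be bright with spiked fresh serum and much dimmer with EDTA.

The routine fix is to heat every serum once as above before dilution, or use 10 mM EDTA in the diluent for all samples, standards and controls, made from a pH-adjusted stock. Choose whichever better separates weak positives from naive sera. Heating adds handling and can raise background, so set cutoffs from identically treated negatives. Dilution alone can rescue abundant IgG but may leave scarce IgM undetectable.

If neither helps, the next candidate is natural antibody, mainly IgM, binding KLH glycans and competing with your monoclonal. An IgG-specific secondary would miss it, so unspiked sera would still look blank. Check with anti-mouse IgM. In that case, work at the lowest dilution giving 80 to 120% spike recovery, and make your standards in pooled fresh naive serum at that dilution.

Avoid using the old bottle as your standard matrix with untreated samples, since you could underestimate them considerably. Any immune sera you've already run at 1:10 deserve a recheck too, because strong responders can stay positive while reading far too low, and weak early or late bleeds can read as negative.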